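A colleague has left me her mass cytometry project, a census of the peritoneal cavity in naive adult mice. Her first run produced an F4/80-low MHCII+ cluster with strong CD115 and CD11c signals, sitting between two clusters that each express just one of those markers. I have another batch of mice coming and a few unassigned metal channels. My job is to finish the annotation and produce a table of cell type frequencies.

A table made in a hurry would list that middle cluster as macrophages, overstating them and understating conventional dendritic cells by an equal amount. CD115 looks decisive, but cells sharing it with CD11c here come from both lineages. Detecting metals does not change that, and neither CD64 nor CD206 would divide them cleanly.

One spare channel therefore goes to RELMα. I will stain surface antigens cold to protect CD115, then stain RELMα after fixation and permeabilization. An aliquot lacking only that antibody will define background.

Within the middle cluster, I will label RELMα+ events as macrophages and RELMα− events as apparent dendritic cells, separately for every mouse. Any negative events carrying Ly6C are probably monocyte-derived. The CD115-only neighbor remains macrophages and serves as my positive control, while the CD11c-only neighbor remains dendritic cells and should be negative.

Her old run can give only limits, with the whole cluster assigned first one way and then the other. The underlying evidence is slim, so firm ancestry claims would need CCR2 or Flt3L dependence tests.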